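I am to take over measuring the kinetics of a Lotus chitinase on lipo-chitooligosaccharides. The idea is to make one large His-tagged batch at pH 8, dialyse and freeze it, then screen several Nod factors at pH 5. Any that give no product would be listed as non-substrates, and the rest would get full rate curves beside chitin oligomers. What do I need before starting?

The screen could make me discard real substrates. MtCHIT5b, extracted at pH 8 and assayed at pH 5, can hydrolyse oligomers with no sign of its Nod factor activity. It does cleave sulfated Nod factors after pH 7.5 extraction, prompt glycerol addition and neutralisation, when assayed fresh at pH 7. I should check for that pattern in the Lotus protein.

One pellet will therefore feed both purifications. To the pH 7.5 eluate I'll immediately add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. I'll match enzyme amounts and run each preparation for 12 hours in acetate at pH 5 and phosphate at pH 7, including empty-vector and oligomer tubes. New peaks go for mass spectrometry. Apparent non-substrates get retested with extra enzyme, beside the other factors and the known hydrolase MtNFH1.

I also need to see activity survive dialysis and freezing before trusting a stock. The large batch can wait, and I'll change its protocol only if this pilot shows a benefit.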